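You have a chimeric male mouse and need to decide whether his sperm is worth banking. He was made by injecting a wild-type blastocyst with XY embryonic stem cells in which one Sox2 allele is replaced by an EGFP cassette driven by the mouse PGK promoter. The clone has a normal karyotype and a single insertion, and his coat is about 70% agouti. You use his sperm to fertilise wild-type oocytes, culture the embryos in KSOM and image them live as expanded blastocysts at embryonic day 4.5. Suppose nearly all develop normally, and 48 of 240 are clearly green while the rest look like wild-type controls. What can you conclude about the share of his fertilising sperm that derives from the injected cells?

The green fraction is 48 out of 240, or 20%. The injected cells carry the cassette on one of their two Sox2 alleles, so only half the sperm descended from them should inherit it. Dark embryos therefore come both from host sperm and from donor sperm carrying the normal allele. Doubling gives 40%, provided that colour faithfully reports inheritance.

The cassette also removes a copy of Sox2, which early embryos need. Each carrier receives a working maternal copy, though, and nearly all the embryos develop, leaving little room for selective loss. Developing sperm share products through cytoplasmic bridges, so I would not expect a strong disadvantage for carriers there either.

Could the promoter hide some carriers? The native Pgk1 gene is X-linked, and the paternal X is silenced early in female mouse embryos. But this copy sits on an autosome, and borrowing a promoter does not bring X inactivation with it. Local silencing remains possible, although a housekeeping promoter in a locus active in blastocysts is favourably placed. By day 4.5, the embryo has had days to make EGFP.

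False positives seem less likely still. Sperm deliver too little protein to light up a blastocyst, the oocytes are wild type, and background from KSOM or the embryos would also appear in controls. The single insertion and normal karyotype support ordinary segregation.

The 70% agouti coat does not contradict the result, because skin and germline are colonised separately. Sampling matters more, since the green fraction could reasonably lie between 15% and 25%.

I would conclude that about 40% of his fertilising sperm derive from the injected cells, plausibly 30% to 50%, and I would bank it, expecting roughly one carrier in five offspring. Genotyping a few dozen dark embryos would check for silent carriers, which would raise the estimate. I am very sure he transmits the allele, and fairly sure of the proportion.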